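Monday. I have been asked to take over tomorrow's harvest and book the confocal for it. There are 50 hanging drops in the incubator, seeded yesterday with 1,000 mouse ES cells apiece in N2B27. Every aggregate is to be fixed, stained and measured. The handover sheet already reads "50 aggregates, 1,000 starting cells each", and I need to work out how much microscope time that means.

I can't book from that sheet. One aggregate per drop is what serum and LIF would give, whereas N2B27 drops usually hold several of assorted sizes. The evidence is too slight to supply a number, so I'll photograph ten drops before pooling and take the mean count, k. I'll then book for 50 × k × the fraction recovered, and correct the starting size to an average of at most 1,000/k cells. The little ones get measured too, or I'll overstate size and uniformity. If we want matched aggregates next time, I'll seed non-adherent, round-bottomed wells.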